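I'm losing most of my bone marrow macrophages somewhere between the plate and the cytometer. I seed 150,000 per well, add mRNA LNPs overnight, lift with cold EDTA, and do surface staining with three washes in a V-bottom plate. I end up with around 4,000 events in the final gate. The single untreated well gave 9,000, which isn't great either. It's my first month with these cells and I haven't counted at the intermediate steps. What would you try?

My best bet is that they're still on the plate, since macrophages grip tissue culture plastic tightly. Check under the microscope after lifting. If many remain, switch to non-treated plastic and use 5 mM EDTA for 15 to 20 minutes with firm pipetting, or Accutase if your markers tolerate it.

Washes are the next suspect. Cut to two, spin at 400 to 500 g for five minutes in polypropylene, and flick only once. Also check that you're acquiring most of the sample and that your scatter gate includes these large cells.

One untreated well can't establish LNP toxicity. Run treated and untreated triplicates with a viability dye, keep the floating cells, and count after lifting and after staining to locate the loss. If only treated wells suffer, lower the dose. Meanwhile, pool two or three wells.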